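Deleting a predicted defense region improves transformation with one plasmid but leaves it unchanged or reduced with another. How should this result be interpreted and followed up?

The likeliest interpretation is that the region acts against the first plasmid, while the second escapes it or is limited by something else. Defense systems are selective, so that is a common pattern. The plasmids may differ in recognition sites, methylation, a CRISPR target or replicon. Treat the reduction cautiously, since twofold or threefold differences often arise between batches of competent cells.

First, repeat the comparison on at least three days with independent cell batches and DNA preps. Prepare both plasmids from the same E. coli strain, quantify them fluorometrically and use a nonsaturating amount, typically 10 to 100 ng for electroporation. Measure viable counts and compare the mutant-to-parent ratio for each plasmid within each day. Include an independent deletion clone, and restore the region to see whether the effects reverse.

Next, annotate the region with DefenseFinder or PADLOC and check both plasmids for predicted motifs or spacer matches. If it resembles restriction-modification, the quickest test is to recover the responsive plasmid from the parent and transform it into both strains. Loss of the mutant's advantage suggests protective methylation, provided it returns after passage through E. coli, which excludes an escape mutation. If a methylation-dependent nuclease is predicted, compare ordinary DNA with DNA from a dam dcm donor. If DNA source makes no difference, swap replicons or other segments between the plasmids to locate the sensitive feature.

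A reproducible decrease with the second plasmid suggests that the deletion also removed something useful, such as a protective methylase, or disturbed neighboring genes. Compare growth, plasmid retention and sensitivity to the selecting antibiotic, then try inactivating only the predicted effector. If restoring the region doesn't reverse the decrease, sequence the strain for secondary mutations.

If you removed a restriction-modification methylase, its loss could also derepress a methylation-dependent nuclease elsewhere, so unchanged or reduced counts may mean one barrier replaced another. How often this happens is unknown. Check whether the mutant accepts the second plasmid much better when prepared from itself than from the parent or E. coli, and whether restoring the methylase alone closes that gap. If so, measure restriction with an endonuclease-only mutant.

For now, report a plasmid-dependent effect on transformation. If you mainly need a better host, use whichever strain works best with each backbone.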